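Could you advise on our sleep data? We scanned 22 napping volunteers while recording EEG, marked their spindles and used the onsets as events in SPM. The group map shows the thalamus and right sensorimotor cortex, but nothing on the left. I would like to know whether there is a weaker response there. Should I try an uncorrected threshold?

First find out whether that cortex was tested. EEG cables may darken nearby tissue, and SPM drops voxels that fall below 80% of global mean intensity in any volume. A single sleeper's gap carries into the group map, whatever p-value you choose.

Overlay the individual and group masks on the anatomy, and look for matching shadows in each mean functional image. If omitted cortex still has signal, lower the masking threshold, add an explicit brain mask and rerun both levels. Confirm that the left side is included before judging its spindle response.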